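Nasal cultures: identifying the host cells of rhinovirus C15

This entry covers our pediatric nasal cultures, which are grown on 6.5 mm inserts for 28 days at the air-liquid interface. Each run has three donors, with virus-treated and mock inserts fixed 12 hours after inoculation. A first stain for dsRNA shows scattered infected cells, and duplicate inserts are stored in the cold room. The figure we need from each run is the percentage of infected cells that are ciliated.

Use FOXJ1 to decide what a cell is, and treat its cilia as a separate observation. Infection can disperse apical acetylated α-tubulin by this time while FOXJ1 persists, so counting tufts undercounts ciliated hosts. Sharper imaging cannot recover them, and a normal tubulin blot is no reassurance, because the total barely changes.

1. Label the duplicates with J2 against dsRNA (IgG2a, 1:1000), 2A5 against FOXJ1 (IgG1, 1:200) and a nuclear dye. Do not substitute CDHR3, which declines during infection.
2. Apply isotype-specific secondaries, since both primaries are mouse antibodies. Finish with directly conjugated anti-acetylated tubulin, so that the secondaries do not pick it up.
3. Choose the FOXJ1 cutoff from tufted and untufted cells in the same donor's mock, where tufts are still a fair guide.
4. Image the whole thickness in steps no larger than 1 µm, and pair each dsRNA signal with its nucleus in side views. Roughly a fifth of infected cells have a peripheral ring and an apically displaced nucleus, which is easy to misassign.
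5. **Call every FOXJ1-positive cell ciliated, even without a tuft.** This step recovers the missed cells. Enter tubulin in its own column as apical, dispersed or absent.
6. Call cells lacking both markers non-ciliated. Count and flag unmistakably tufted, FOXJ1-negative cells as ciliated; many of these would suggest that FOXJ1 is unstable. Log untraceable cells separately to avoid guessing.
7. Report 100 × ciliated infected cells / scorable infected cells for each donor. Give the tuft-only percentage too, since the gap shows what it misses.
8. Compare how often FOXJ1-positive cells lack tufts in infected cells, their uninfected neighbors and mocks. An excess with infection argues against simple immaturity.

Never skip step 8, because the supporting evidence is narrow and findings differ between labs. Revalidate FOXJ1 for later harvests or other viruses. Remember that shed cells go uncounted, and that missing staining does not prove cilia fell off.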